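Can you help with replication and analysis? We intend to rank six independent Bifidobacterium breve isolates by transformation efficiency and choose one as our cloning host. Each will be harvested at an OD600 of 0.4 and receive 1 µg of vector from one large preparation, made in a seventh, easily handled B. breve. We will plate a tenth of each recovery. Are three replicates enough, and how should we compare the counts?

Before counting replicates, consider that a single source of DNA can be a different challenge for each recipient. It bears the imprint of the cell that made it, and each strain's defences read that imprint differently. One may accept it, another may ignore it, and a third may cut it more heavily, probably through enzymes that target modified DNA.

Your ranking could therefore reflect compatibility with the seventh strain's methylation. An isolate that clashes with it would score low, and you might discard a good host. More replicates would only measure that bias more precisely.

Methylation from a fellow B. breve can leave a plasmid less effective than an unmethylated one, so it is no guarantee of modest protection across the panel. Your donor derives from none of the six and has no verified match, so make the large preparation in dam⁻ dcm⁻ E. coli. The ranking will then describe performance with unmethylated DNA, the default for your later constructs. Start with three independent cell batches per isolate, each with a no-DNA control. Calculate efficiency as colonies divided by the product of micrograms and fraction plated, which here means multiplying each count by ten, and compare isolates on those values.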